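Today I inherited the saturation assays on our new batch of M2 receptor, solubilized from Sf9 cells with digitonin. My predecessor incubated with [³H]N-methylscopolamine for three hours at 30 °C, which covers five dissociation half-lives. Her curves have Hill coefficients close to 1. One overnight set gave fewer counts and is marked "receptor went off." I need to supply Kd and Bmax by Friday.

That overnight set may be the good one. Binding in this preparation is highest at roughly 20 minutes, then drops until it levels out, with no change from 9 to 21 hours. The likely explanation is a gradual shift toward weaker binding, which dissociation curves and Hill slopes can miss entirely. Harvesting at three hours catches the signal on its way down, making Kd too low, Bmax too high, or both.

I'll plan on 15 hours and expect a Kd around 10 nM.

One low overnight reading cannot tell me whether receptor died. To check this batch, I'll run 1, 10, and 100 nM radioligand with nonspecific controls, taking several samples in hour one and more at hours 3, 6, 9, 15, and 21. If the last three agree well above zero at each concentration, 15 hours stands. If they keep sliding, I must consider real inactivation.

The endpoints should also land on a separately prepared saturation curve. Should doubt linger, I'll see whether a late saturating dose brings the missing counts back.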